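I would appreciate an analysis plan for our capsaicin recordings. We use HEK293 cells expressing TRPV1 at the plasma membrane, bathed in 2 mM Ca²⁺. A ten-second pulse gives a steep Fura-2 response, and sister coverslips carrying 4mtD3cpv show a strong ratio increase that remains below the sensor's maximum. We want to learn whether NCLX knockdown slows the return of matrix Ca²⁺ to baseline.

Your channels are on the cell surface, with millimolar Ca²⁺ outside. Opening them produces a large, fast influx, so 4mtD3cpv is an appropriate reporter. Sensitivity becomes a concern when TRPV1 releases Ca²⁺ gradually from the ER, against SERCA reuptake, and barely disturbs the matrix. That would call for mito-R-GECO1. With your transients, such a high-affinity probe could saturate and hide the start of recovery.

Proceed with ordinary ratio imaging.

1. Collect a stable baseline, deliver your established capsaicin pulse, and continue through washout until the signal settles.
2. Subtract background in each channel and calculate the FRET ratio for every cell. Convert it to concentration if you have a calibration.
3. Confirm that knockdown peaks also stay below saturation.
4. Measure the time from peak to half recovery, comparing responses of similar height across independent transfections.
5. Measure Fura-2 recovery in both groups, since lingering cytosolic Ca²⁺ can prolong mitochondrial uptake.

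Slower matrix recovery with unchanged cytosolic clearance would support reduced mitochondrial efflux.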